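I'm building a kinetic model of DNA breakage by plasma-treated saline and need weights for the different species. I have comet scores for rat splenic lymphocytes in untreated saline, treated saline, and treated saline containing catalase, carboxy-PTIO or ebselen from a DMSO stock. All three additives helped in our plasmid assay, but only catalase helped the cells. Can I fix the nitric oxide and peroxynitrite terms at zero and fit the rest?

Leave both terms undetermined until you have scored cells given each additive in untreated saline. Your present data cannot separate an irrelevant target from an additive that breaks cellular DNA, and plasmid won't reveal that toxicity. Lymphocytes can reach roughly 60% comet damage from carboxy-PTIO alone and stay there when plasma is applied. Reports are mixed, with neutral or protective effects in other cells and assays, so find out how your splenic cells respond.

Start with those missing slides, matching dose, embedding, duration and temperature. Add saline, a positive control and DMSO alone, since concentrated DMSO injures cells and can dissolve agarose.

Wherever damage exceeds saline beyond replicate scatter, cut the dose or contact time and retest plasmid protection. Switch reagents if you cannot get both safety and activity.

Next, collect three independent exposure series, including zero and staying below saturation. Inspect the raw curves. Only for low, comparable baselines, compute protection as one minus the ratio of the rise with scavenger to the rise with vehicle.

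Finally, confirm each assignment independently before fitting. Scavengers have overlapping targets, so these fractions need not sum to one.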